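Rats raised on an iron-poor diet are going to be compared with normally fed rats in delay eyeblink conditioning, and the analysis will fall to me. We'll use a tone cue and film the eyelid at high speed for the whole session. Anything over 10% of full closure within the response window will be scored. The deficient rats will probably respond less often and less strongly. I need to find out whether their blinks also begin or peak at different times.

Before I average any latencies, I want to know what I'm averaging. With mice, a cutoff this low is thought to let in small, untimed movements, though that rests on casual observation. I can't assume it carries over to filmed rats, but our own recordings will let me check.

I can imagine two explanations for a timing gap that comes mostly from small movements. Chance flickers might account for more of the deficient rats' detections, in which case a plain average would mislead me. Or those movements might be learned blinks that haven't matured, in which case correcting for size could wipe out a real dietary effect.

First, I'll plot amplitude against latency for each diet. I want to see whether the groups differ in size, in timing at a given size, or in both.

Second, I'll fit onset and peak latency by diet, accounting for repeated trials within rats, and then repeat with each trial's amplitude as a covariate. That's a usable approach, although I don't know that it outperforms others. I'll consider it to be working if it agrees with a comparison of large blinks of about equal size.

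Third comes the step that decides between the fits. I'll pass stimulus-free footage through the detector with exactly the same threshold, window length and preceding stability requirement. I won't reuse pre-tone baselines that have passed a stillness screen, since they would understate spontaneous movement. For each diet, the uncued detection rate divided by the cued rate gives a rough false share.

Fourth, if false detections are plentiful, I'll raise the threshold and refit. I can't count on that helping, so I'll look for fewer uncued detections with enough deficient-rat responses left to compare.

If both fits give the same answer, I'll use the standard analysis. If they conflict and false detections are uncommon, I'll stay with the unadjusted result. If the deficient rats carry the larger false share and adjustment reduces the gap, I'll headline the adjusted result and print the unadjusted one next to it.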